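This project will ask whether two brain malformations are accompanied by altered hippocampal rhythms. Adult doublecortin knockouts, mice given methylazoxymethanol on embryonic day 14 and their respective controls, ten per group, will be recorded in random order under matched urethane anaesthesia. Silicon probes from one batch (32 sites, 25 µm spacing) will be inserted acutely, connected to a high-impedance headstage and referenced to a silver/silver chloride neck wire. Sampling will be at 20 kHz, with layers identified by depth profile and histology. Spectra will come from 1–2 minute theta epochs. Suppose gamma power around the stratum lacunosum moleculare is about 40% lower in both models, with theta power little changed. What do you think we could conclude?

Your layer assignments rest on methods developed in normally laminated hippocampus, where aligned dendrites and layered inputs give a predictable depth profile. Malformed tissue could shift that profile or make currents cancel. However, doublecortin knockouts are disrupted mainly in CA3, and methylazoxymethanol heterotopias tend to be focal, so the fissure and distal CA1 dendritic layers should remain identifiable. With 25 µm spacing and histology, you are unlikely to miss the layer consistently. Gross misplacement or cancellation should also disturb theta, which is large there. Do note any tracks that cross a heterotopia.

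You might also wonder whether the electrodes couple differently to malformed tissue. A 40% power loss requires about a 23% amplitude loss. With a high-impedance headstage, plausible differences in contact impedance should change amplitude by only a few percent, roughly, and acute insertion leaves no time for a glial scar. A general loss of signal would lower theta too, and probes from one batch used in random order make a group-specific filter at gamma frequencies improbable.

I think you could conclude that both malformations are accompanied by a real, relatively selective reduction in gamma power around the stratum lacunosum moleculare during urethane theta. Current source density from your existing recordings would help show how local it is. Altered entorhinal input or local inhibition would be reasonable hypotheses, but the result would not establish a shared mechanism, show that misplaced neurons cause the change, or tell you what happens in awake animals.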